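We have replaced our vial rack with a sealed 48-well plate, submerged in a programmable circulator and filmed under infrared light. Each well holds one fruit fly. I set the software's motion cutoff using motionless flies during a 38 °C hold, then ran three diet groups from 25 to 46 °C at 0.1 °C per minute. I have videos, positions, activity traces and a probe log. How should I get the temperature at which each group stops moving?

Validate the ramp separately from the hold before reporting any temperatures. A cutoff can discard faint twitches and score knockdown much too early at constant heat, yet give an inflated critical thermal maximum (CTmax) on a ramp. Your plate spends three and a half hours in warming water, and one bubble or flicker after coma is enough to become a fly's last movement. Such detections probably outweigh the missed twitches. That explanation is inferred from limited evidence, so test it on your instrument.

1. Run a plate of dead flies and empty wells through the full program. Check whether the signal grows with temperature, and take the maximum from motionless flies as your ramp cutoff. Repeat for any new species or protocol.
2. Sum activity into bins of about 15 seconds, using the same bins for the controls. Subtract the cutoff and replace negative values with zero. The last positive bin is the provisional endpoint.
3. Plot each trace against the probe temperature. It should peak and then collapse. Open the video for any endpoint well beyond the collapse and see whether the fly itself moved. The error is ramp rate multiplied by delay, so 20 minutes would cost you 2 °C. Nearly identical endpoints across wells may mark a shared disturbance or the end of filming.
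4. Score some flies by eye from every diet, and from the hold too. Calculate automated minus manual values for each assay, then test for a method effect and a method-by-diet interaction. This establishes the direction of bias and whether it distorts the diet comparison.
5. Record the last crossing of each well's midline, with observer and software both following the body centre. Report how many flies never cross.
6. Compare total distance moved, since diet may affect it without shifting last movement.

Diet rankings may well survive, but describe unchecked temperatures as relative scores that are more likely high than low.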